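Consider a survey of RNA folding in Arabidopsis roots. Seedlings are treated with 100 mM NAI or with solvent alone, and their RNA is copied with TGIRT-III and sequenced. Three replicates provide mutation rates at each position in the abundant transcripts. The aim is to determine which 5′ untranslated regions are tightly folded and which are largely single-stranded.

Before normalizing, calculate the treated-minus-control mutation rate separately for each base, and divide adenine's mean increase by that of the others. Although adenine usually responds strongly in SHAPE, provisionally expect it to be weakest with NAI and TGIRT-III. Pooled normalization could then make an open, adenine-rich leader look folded. The evidence comes from one protocol, so confirm the gap across your replicates and at accessible, unpaired positions in ribosomal RNA. If adenine is weak there too, suspect the assay. Low adenine signal alone does not establish pairing.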